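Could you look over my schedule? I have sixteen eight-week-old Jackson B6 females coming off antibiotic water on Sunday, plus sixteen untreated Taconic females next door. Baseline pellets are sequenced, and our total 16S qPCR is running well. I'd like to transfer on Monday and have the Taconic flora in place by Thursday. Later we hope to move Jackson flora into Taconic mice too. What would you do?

Most people would gavage and then watch the qPCR recover. However, faecal and caecal slurries both take about a week to establish, and that signal returns even if nothing transfers.

On Monday, give each recipient her own Taconic cagemate and keep them together. She should be donor-like around Tuesday. Sequence Tuesday's and Thursday's pellets against your baselines, looking for Taconic variants gained and Jackson variants lost.

Pilot the opposite transfer separately for four weeks. Gavage can fail one way even after antibiotics, and I wouldn't count on co-housing to cure that.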